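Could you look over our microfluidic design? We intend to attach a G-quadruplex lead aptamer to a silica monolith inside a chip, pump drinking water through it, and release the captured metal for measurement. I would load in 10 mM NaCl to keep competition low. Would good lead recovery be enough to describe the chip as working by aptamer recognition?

No, you also need to see competitors pass through and a control chip fail to hold lead. On Sepharose, 10 mM NaCl gives lead retention even with control DNA, and does not separate lead from cadmium and cobalt. Silica may differ, so screen media on the monolith itself.

Make a second chip with poly-T at similar coverage. Put 5 mM MgCl₂ alone, pH 6.0, first among your candidates, as it distinguishes aptamer from control on Sepharose. Chill the conditioning, sample and wash solutions to 4 °C. A 30 mg Sepharose bed takes 5 mL of conditioning, 1 mL of sample and five 1 mL washes, so scale down from there without skimping on washing. Elute at room temperature with three plugs of 1 mM EDTA, pH 6.0, parking each for seven minutes.

Run your water through both chips, unspiked and spiked with lead, cadmium, cobalt, zinc and copper, and analyse every fraction. Plan for copper to come off with lead. Commit to a medium when lead recovery reaches about 70–80% and both control lead and the remaining competitors fall under about 15%.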